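Rising activity in a mouse's dentate gyrus over weeks of training looks like learning. It may instead come from the calcium indicator used to watch the neurons. Sensitive, slow indicators, strongly expressed, make these cells more excitable, possibly by buffering calcium, and can even provoke seizures.

Reporters can also subtract an effect. Nematodes without the gene lin-42 develop adult skin ridges prematurely, yet hardly do so when carrying certain multicopy fluorescent markers, which possibly sequester a required factor. In each case, the observation describes an organism changed by the means of observing it.

Worked case.

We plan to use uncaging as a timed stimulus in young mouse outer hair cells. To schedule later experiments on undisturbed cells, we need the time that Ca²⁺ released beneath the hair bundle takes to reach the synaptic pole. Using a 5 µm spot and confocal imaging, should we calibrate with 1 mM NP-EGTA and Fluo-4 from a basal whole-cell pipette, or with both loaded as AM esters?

A calibration transfers only if taking it leaves the process much as it was. Here the active intruder, comparable to the indicator or marker, is the pipette with its store of chelating cage. It washes out native buffers and probably forms a sink at the signal's destination. The parallels cannot give the direction of error, but in these cells spread toward the pipette can be three times slower. Later readouts would be scheduled too late.

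Choose the esters, and time the spread without patching, even though concentrations will be unknown. Load 20 µM of each with 250 µM sulfinpyrazone for 40 minutes at 37°C, rinse three times, and image immediately. Lengthen the flash from 5 ms only until the base responds measurably, and take its half-rise time. Esters still add some buffering, so keep the same loading in the later experiments.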